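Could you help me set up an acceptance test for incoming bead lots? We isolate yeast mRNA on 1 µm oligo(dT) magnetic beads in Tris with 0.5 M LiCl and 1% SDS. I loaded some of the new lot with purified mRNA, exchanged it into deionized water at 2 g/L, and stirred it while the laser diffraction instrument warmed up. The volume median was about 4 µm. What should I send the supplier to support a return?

Most people would first repeat the measurement in cleaner water with faster stirring. However, RNA-loaded beads can form clusters of roughly 3–6 µm within minutes in vigorously stirred water. Contrary to what salt screening suggests, they stay near 1.1 µm in a salty SDS buffer like yours. Your reading cannot yet condemn the lot.

Put loaded beads in your binding buffer, and use it in the instrument too. Probe-sonicate 0.4 L for one minute at about 50 kW/m³, especially after storage. Calibrate in water with P/V = ρ·cp·ΔT/Δt, multiplying density, specific heat capacity and warming rate. At your highest working concentration, measure immediately and every five minutes while stirring. Confirm by microscopy, check binding capacity afterward, and treat a trusted lot identically. Contact the supplier if only the new lot remains coarse.

RNA probably links the beads and SDS probably stabilizes them, but the evidence is narrow and yeast mRNA may differ. Unloaded beads and detergent-free buffer would help establish the cause.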